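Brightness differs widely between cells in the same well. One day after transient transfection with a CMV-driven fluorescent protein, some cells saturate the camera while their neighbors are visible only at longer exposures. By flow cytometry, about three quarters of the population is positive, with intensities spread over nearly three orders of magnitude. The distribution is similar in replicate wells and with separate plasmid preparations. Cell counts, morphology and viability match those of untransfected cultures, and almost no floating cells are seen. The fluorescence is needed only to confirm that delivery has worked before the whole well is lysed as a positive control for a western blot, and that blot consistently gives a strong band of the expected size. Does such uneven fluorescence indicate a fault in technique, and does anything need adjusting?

No, this is normal for transient transfection, and nothing needs adjusting. Intensities spanning two to three orders of magnitude are typical of a CMV-driven plasmid. Cells take up different amounts of DNA, only a variable fraction reaches the nucleus, and nuclear entry depends largely on when each cell divides. Neighbors therefore start expressing at different times and from very different copy numbers.

The observations that matter are all reassuring. About 75% positive is a good efficiency, the distribution is reproducible, and the cells are as healthy as untransfected controls. Lysing the whole well averages out the differences, and the strong band of the correct size shows that the control is doing its job.

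Keep the protocol as it is. For the delivery check, use the same exposure each time, chosen to show dim cells above an untransfected well, and ignore saturation in the brightest ones. To save work, you can freeze single-use aliquots of one good lysate in sample buffer, which will supply the positive control for many blots.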